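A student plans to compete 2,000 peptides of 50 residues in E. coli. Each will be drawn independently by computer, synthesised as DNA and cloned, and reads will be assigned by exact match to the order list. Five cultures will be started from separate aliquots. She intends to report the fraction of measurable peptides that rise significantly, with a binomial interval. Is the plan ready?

Chance events in one flask are the familiar worry, but five separate cultures address that.

The subtler issue is that she treats items from a growing population as independent. This fails when copying errors or biased construction put several relatives on the list. In peptide pools, one such family can contribute a fifth of the entries and pull the rate towards its own fate.

For that to happen, relatives must be admitted as entries. Her list is fixed beforehand, so a mutant cannot become a new row. Independently drawn peptides of this length essentially never resemble each other closely by chance.

The plan can run as written. She should divide rising peptides by measurable peptides and calculate the binomial interval from those counts.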